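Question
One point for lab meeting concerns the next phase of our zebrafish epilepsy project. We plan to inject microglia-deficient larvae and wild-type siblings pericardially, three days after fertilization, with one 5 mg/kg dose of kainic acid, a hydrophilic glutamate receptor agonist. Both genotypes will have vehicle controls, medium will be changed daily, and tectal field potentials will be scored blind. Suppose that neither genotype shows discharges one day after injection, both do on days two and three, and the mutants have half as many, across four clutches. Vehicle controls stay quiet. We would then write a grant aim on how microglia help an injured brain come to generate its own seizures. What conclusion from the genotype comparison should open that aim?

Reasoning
Your aim depends on what is driving the discharges on days two and three, so it helps to start with where the kainate goes. A dose of 5 mg/kg corresponds to roughly 25 µM if spread through the larva, a concentration that can excite neurons. It enters the circulation of an animal whose kidney and blood-brain barrier are still maturing. Being charged, it should cross skin poorly, and I would not count on much metabolism. Changing the medium removes whatever has been excreted, but does little about whatever remains inside.

The larvae could therefore still contain an active convulsant when you record. I do not know the clearance rate, so this is a risk, but nothing in the design establishes that exposure has ended.

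Does the quiet first day exclude it? That interval resembles the latent period of epileptogenesis, but slow redistribution into the brain could also produce it, as could developing circuits becoming sensitive to retained drug. Quiet vehicle controls argue against injection damage or seizures caused by the mutation alone, but those animals have no kainate to retain. Blind scoring and four clutches make observer bias or a peculiar family unlikely, while leaving both explanations intact.

The halving in mutants is similarly ambiguous. Microglia might promote lasting circuit changes, but the mutants might instead respond less to an agonist that is still present, or have less of it in their brains. A glutamate antagonist would not settle this, because it could suppress self-generated seizures too.

Before building the aim around epileptogenesis, I would measure kainate by LC-MS in pooled, rinsed brains from both genotypes, shortly after injection and on each recording day. Clearance to inactive levels before discharges begin would support your interpretation, whereas persistence would leave spontaneity unproven.

For now, open with this conclusion: "Microglia-deficient larvae show half as many delayed epileptiform discharges after kainate injection." Whether those brains are generating their own seizures is the first question the aim must answer.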